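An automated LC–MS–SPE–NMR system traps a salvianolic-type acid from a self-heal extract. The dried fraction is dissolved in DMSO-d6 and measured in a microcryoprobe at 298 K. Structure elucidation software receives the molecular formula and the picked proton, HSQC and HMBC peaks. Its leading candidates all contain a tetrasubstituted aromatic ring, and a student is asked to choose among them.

Why might every candidate be wrong?

The peak list sets only a lower limit on C–H protons. Even with a sensitive probe, aromatic and oxymethine signals can broaden away while others remain sharp.

What should the student do first?

The student should add a few microlitres of D2O, less for a tiny sample, then reacquire and recount by eye, including emerging broad peaks.

What if signals are still missing?

HSQC and HMBC should be recorded near 328 K. This remedy is little tested, so the student should confirm that the formula balances before choosing.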